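A hasty reader of rehydration scores would conclude that the drink yielding least urine leaves most water in the body. But concentrated milk drinks can increase stool losses, and intake minus urine counts that water as retained. Stool must be measured too.

Likewise, a dark spot on a blot probed with the S9.6 antibody seems to mean abundant DNA:RNA hybrids. The antibody also binds double-stranded RNA, so selective enzyme digests are needed to separate the two.

Both totals are named after just one of their contributors.

**Exercise**

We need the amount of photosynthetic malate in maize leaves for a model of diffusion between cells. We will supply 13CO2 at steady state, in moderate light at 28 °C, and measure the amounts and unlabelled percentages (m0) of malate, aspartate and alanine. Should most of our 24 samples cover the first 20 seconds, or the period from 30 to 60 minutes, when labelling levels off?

**Solution**

A late reading adds up everything that acquires label by any route. Whenever several processes feed one number, crediting it to one exaggerates that one.

Leaves probably contain non-photosynthetic malate that labels over minutes. Like stool water or double-stranded RNA, it would be counted with the target, giving the model too much diffusing malate. No separate collection or digest will distinguish identical molecules, however, so we must use their speed.

Choose the early samples, and treat even a clean plateau as an upper bound. Aspartate provides a clock, because it shares malate's precursor and is nearly all photosynthetic. Quench replicates at 0, 5, 10 and 20 s, and regress malate m0 on aspartate m0, one point per sample. Assuming that the two active pools label at similar rates, the active percentage is 100 minus the intercept. Apply this to total malate.

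Results differ between laboratories, and the gap may be small, so reserve a few late samples and compare both estimates.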